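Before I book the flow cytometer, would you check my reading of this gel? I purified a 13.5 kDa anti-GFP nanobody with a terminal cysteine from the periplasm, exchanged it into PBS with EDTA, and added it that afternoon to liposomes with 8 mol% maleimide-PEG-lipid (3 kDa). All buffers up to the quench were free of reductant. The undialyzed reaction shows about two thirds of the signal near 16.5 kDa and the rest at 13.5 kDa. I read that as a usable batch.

Your nanobody reached the maleimides without ever meeting a reducing agent. Its internal disulfide, formed in the periplasm, should therefore have stayed closed, leaving only the terminal cysteine available. Trouble arises when a TCEP pretreatment opens that buried bond and a maleimide-rich membrane captures the additional thiols. For your protein, three anchors would give a band around 22.5 kDa, but you had no such pretreatment.

Your reading stands. The shift from 13.5 to 16.5 kDa matches one 3 kDa lipid, and conjugated signal over total signal gives roughly two thirds coupled. Some of the remaining protein may have had its terminal thiol capped or oxidized, which costs yield without spoiling the conjugate you obtained. You do not need to screen reduction times or reformulate the liposomes.

Remove the free nanobody so that it cannot compete for the target, and use the measured efficiency when calculating ligand loading. Then book the instrument. Stain cells displaying surface GFP alongside cells lacking it, and include a sample blocked with unconjugated nanobody to confirm specificity.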